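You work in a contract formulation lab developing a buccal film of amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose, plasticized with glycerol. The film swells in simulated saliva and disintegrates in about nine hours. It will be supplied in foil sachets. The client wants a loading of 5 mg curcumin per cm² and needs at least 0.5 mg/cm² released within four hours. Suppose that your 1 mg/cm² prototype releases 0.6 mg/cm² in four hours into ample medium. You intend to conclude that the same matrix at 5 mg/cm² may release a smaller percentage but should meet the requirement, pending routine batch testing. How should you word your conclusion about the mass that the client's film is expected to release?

Your measurement is 0.6 mg/cm² released from a lightly loaded film, and the client needs 0.5 mg/cm² from one carrying five times as much. That requires only 10% release, against the prototype's 60%, which looks comfortable. But the argument assumes that adding curcumin cannot reduce the mass released, and in mass your margin is only 0.1 mg/cm².

If the particles behaved the same at both loadings, that assumption would hold. Diffusion from a larger reservoir would deliver more, and even release capped by the solubility of amorphous curcumin would stay near 0.6 mg/cm². Ample medium makes saturation of the bath an unlikely limit, while foil sachets largely deal with light and moisture during storage.

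Neither controls what happens inside the wet film. With disintegration taking about nine hours, much of the curcumin spends the whole four-hour window in a swollen gel, where it can become supersaturated however dilute the bath is. Release depends on its staying amorphous or dissolved long enough to escape. Hydroxypropyl methylcellulose helps inhibit crystallisation, but at the higher loading there is roughly a fifth as much of it per unit of drug, and the particles are more crowded. They may aggregate, and any crystals that form can draw dissolved curcumin down towards its much lower crystalline solubility. The extra drug could thus reduce the concentration driving release, so that the mass falls along with the percentage. The prototype cannot show whether that happens at five times its loading.

Write: "Release at 5 mg/cm² cannot be predicted from the prototype. Aggregation or crystallisation in the hydrated film could reduce the mass released below the prototype's 0.6 mg/cm² and below the required 0.5 mg/cm². This is a credible but unproven risk. Four-hour release must be measured at full loading before we state that the film is expected to comply."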